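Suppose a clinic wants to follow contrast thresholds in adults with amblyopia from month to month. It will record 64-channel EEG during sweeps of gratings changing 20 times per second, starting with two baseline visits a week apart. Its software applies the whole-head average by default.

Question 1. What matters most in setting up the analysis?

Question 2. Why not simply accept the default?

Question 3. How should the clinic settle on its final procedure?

Answer 1. Analyze the baseline recordings twice, once with the default and once subtracting the mean of O1, O2, Oz, POz and Iz from each channel.

Answer 2. That cluster improves z-scores and within-session repeatability in healthy young adults, so the default may waste precision. Patients and comparisons across days need their own check.

Answer 3. Compare z-scores, failed estimates and agreement between the two baseline days. Choose the cluster if z-scores increase and agreement is no worse. If either condition fails, retain the default.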